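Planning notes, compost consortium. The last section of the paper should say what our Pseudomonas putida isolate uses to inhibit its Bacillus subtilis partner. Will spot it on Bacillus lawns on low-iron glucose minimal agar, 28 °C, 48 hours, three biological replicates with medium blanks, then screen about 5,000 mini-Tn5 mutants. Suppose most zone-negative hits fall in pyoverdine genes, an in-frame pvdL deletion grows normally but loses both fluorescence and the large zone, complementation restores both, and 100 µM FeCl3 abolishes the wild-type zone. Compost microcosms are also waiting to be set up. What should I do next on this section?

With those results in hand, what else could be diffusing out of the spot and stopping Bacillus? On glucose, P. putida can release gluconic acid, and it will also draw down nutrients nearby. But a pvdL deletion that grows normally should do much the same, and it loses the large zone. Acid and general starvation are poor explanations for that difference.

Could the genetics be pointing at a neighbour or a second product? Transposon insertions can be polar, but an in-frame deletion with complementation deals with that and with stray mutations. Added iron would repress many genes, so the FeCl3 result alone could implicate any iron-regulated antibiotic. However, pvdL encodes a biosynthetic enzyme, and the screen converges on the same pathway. That establishes that the pathway is needed, but does it tell me which molecule reaches Bacillus? A second compound relying on the same enzymes, or switched on by pyoverdine signalling, would be lost and restored along with the fluorescence. Iron would remove it too, by repressing the pathway it depends on. Nor can I count on the screen to expose it. Five thousand insertions won't saturate the genome, the huge pyoverdine synthetase genes are easy targets, and two overlapping inhibitors could each hide the other's loss.

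So there is a real risk of naming the wrong compound, and more pvd mutants wouldn't reduce it. I need to see whether the activity travels with pyoverdine when the products are separated. I'll fractionate wild-type and deletion cultures from the active medium, keeping both aqueous and organic phases and running the reversed-phase gradient to 100% acetonitrile so that hydrophobic material isn't left behind. Every fraction goes onto the original lawns, including purified pyoverdine at the concentration the isolate produces.

I'll name pyoverdine only if it accounts for the large zone at that level. Meanwhile, the draft will describe an unidentified inhibitor whose activity requires pvdL and low iron.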